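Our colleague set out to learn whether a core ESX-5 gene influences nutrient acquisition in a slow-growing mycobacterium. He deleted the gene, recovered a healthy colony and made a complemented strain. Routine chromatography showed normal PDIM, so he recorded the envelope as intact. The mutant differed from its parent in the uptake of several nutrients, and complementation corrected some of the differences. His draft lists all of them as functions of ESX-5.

The healthy colony is what should catch the eye. Core ESX-5 genes are ordinarily required for growth, but a permeable outer membrane lifts that requirement, so the isolation may have selected an unrelated defect. Chromatography would detect it only if it involved PDIM. Other causes are poorly documented and their frequency is unknown, but a normal profile cannot exclude them. The draft needs a functional test.

1. Assemble the exact parent, the mutant and the complemented strain. The last is decisive, since it regains the gene while retaining any background damage. Include a PDIM-deficient or MspA-expressing control if possible.
2. Bring cultures to an OD600 of 1.0, dilute them tenfold into 0.5% agar at 37°C, and spread 10 ml over each 7H10 plate, at least in triplicate.
3. Apply a disc of 200 µg ampicillin with 25 µg of the beta-lactamase inhibitor clavulanic acid. Both must reach the periplasm. Outside M. marinum, verify that this dose separates the parent from the leaky control.
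4. When growth is confluent, calculate each inhibition area as π × (diameter/2)². Assess differences against replicate variation and the control, as no cutoff exists.

Should both mutant and complemented strain prove hypersensitive, he should confirm that complementation restored PE_PGRS secretion and then treat the background as probably defective. The uncorrected phenotypes cannot be assigned to the gene. The corrected ones hold only for this leaky strain, in which further uptake defects may be concealed.

Should both resemble the parent, the barrier passes, although other mutations remain possible and he should prove that the gene is inactive. Should only the mutant be hypersensitive, the gene itself is implicated, which would be unusual. Any close call needs support from ethidium bromide uptake, because slow growth and peptidoglycan changes can mimic a leak.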